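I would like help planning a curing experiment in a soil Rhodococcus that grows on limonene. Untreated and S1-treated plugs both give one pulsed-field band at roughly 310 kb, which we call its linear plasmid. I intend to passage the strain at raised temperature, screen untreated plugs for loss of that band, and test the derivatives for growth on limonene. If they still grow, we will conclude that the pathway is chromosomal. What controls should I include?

First establish how many plasmids there are to cure. A circle near 310 kb could sit in the untreated well and join your band only after S1. Your screen would then call a derivative plasmid-free while it still carried that circle, and you could wrongly assign the pathway to the chromosome.

1. Sequence the parent and examine every unplaced contig, especially those with replication genes. Test candidate circles by outward PCR and sequence the junctions.
2. Make a unique probe for each replicon and check for cross-hybridization.
3. Blot equally loaded untreated and S1 lanes with the wells attached. This is your most important control. A retained circle marks the well before treatment and the band afterward, whereas the visible plasmid marks the band in both lanes.
4. Check the name "linear," because some circles band without S1. One cut far from the putative ends yields two shorter pieces from a linear plasmid and one full-length piece from a circle.

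Then score every derivative for each replicon separately, and relate limonene growth to the particular replicons lost.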